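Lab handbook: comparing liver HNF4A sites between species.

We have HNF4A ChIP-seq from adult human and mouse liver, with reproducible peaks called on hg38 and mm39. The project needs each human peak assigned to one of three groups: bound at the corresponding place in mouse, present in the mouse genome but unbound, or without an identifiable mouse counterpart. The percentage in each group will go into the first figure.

The usual approach is to run liftOver and put every failure in the third group, which makes that group too large. Alignment pipelines anchor and filter matches differently, and each misses regions that another finds. "Deleted" means only that the chains lack the region, so no threshold will recover it.

1. Obtain the human-to-mouse chains and an independently built multispecies alignment, such as Ensembl's mammalian EPO. An alignment made from the same chains would inherit their omissions. Convert coordinates so that the assemblies match.
2. Run liftOver with minMatch set to 0.1, so that partly aligned peaks count.
3. Query all peaks against EPO, accepting those with at least one base aligned to a mouse base rather than a gap. This step matters most, because sources with equal mapping rates can miss different peaks.
4. Call a peak non-alignable only if both fail. The fraction is 1 − (A + B − C)/N, where A and B are each source's successes, C is their shared successes, and N is all peaks.
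5. Call an alignable peak conserved if its mapped region overlaps a mouse HNF4A peak. Keep the unbound ones in their own group, since they do have orthologous sequence.
6. Tabulate peaks placed by both sources, each alone, and neither. Confirm that shared placements agree, and inspect flanking gene order for some rescued peaks, because a union also collects false alignments.
7. Repeat downstream comparisons with more aligned bases required, to see whether marginal matches drive them.
8. Label the remainder "not alignable by either method." If you have only chains, write "not mapped by liftOver" and treat the percentage as a probable overestimate.

The third group may shrink by about half. That expectation rests on thin evidence, so take your figure from your own table and never from dividing by two.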